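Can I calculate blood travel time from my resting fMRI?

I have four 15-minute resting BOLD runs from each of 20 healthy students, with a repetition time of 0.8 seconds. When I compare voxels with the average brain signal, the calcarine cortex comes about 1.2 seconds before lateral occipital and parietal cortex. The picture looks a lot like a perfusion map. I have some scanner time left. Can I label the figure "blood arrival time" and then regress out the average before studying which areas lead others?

Best answer: Label it "lag, most likely reflecting regional differences in hemodynamic response timing," and spend your scanner time on a synchronous stimulus. Cortical arterial arrival differs by only about half a second, but local responses differ by seconds. A simultaneous neural or blood pressure change could thus produce your picture. Not every lab finds this, and direct support is largely confined to visual cortex, so verify it in your students.

First, rebuild the resting map. Band-pass at 0.01–0.1 Hz, upsample to about 0.2 seconds, and search ±6 seconds for the τ maximizing corr[voxel(t+τ), gray matter mean(t)]. Keep voxels peaking above roughly 0.3, provided that cutoff survives an autocorrelation-adjusted null for your run length. Otherwise noise can draw convincing routes.

Next comes the key test. Show a wide-field reversing checkerboard, 6 seconds on and 24 off, and compute lags relative to the mean of the activated area. Visual neural latencies differ by under 0.1 seconds, so the drive is effectively simultaneous.

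Then run spatial ICA followed by temporal ICA on your resting data, and compute each local network's lags against its own time course. Tiny networks may have too little spread to be informative.

Finally, center every map, correlate it with the global lag map over common voxels, and test the Fisher-transformed correlations across students. If you stitch networks together, aligning their offsets to the global map can flatter the result. Positive agreement means your pattern does not require a traveling trigger.

Regressing out the average will not rescue your lead–lag analysis, even with voxelwise shifts, because the networks carry similar delays themselves. Correct regional timing first, using the global lag map as an approximation and remembering that it may include neural contributions.

Arrival and response delays probably covary, so lag cannot fully separate them. Veins and sinuses add real transport delay, and arterial disease can lengthen both.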